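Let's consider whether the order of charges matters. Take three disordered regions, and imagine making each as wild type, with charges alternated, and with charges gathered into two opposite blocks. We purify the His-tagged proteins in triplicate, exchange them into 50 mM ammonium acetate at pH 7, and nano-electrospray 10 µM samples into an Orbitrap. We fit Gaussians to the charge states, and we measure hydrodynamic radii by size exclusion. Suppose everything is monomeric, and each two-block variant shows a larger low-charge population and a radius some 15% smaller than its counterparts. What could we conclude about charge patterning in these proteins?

Let's start with what each measurement assumes. Reading charge state as compactness was worked out largely on folded and denatured globular proteins, where charging tracks exposed surface. Our disordered chains can rearrange in a shrinking droplet, and opposite blocks might pair up there, lowering the charge regardless of their solution shape. That could affect the fitted populations appreciably, but it cannot change size exclusion, which happens entirely in solution and agrees for all three proteins.

Size exclusion has its own assumption, that our proteins ignore the resin as globular standards do. A positive block could stick and elute late. However, a 15% smaller radius means nearly 40% less hydrodynamic volume, so we would need substantial retention in all three proteins alongside a separate electrospray artefact. That is less likely than attraction between opposite blocks, which predicts both observations. A run at higher salt would be informative, though it would also weaken real compaction.

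With composition and tags matched, and everything monomeric, we can conclude that charge order matters: segregating the charges makes these three regions more compact in solution under these conditions. The radii give us the size of the effect, while the Gaussian areas support its direction without being exact solution populations.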